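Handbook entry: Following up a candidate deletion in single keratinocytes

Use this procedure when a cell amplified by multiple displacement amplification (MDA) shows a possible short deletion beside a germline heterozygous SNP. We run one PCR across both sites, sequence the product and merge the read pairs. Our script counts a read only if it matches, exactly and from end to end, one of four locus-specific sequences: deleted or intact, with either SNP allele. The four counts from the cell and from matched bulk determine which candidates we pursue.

1. Check how the reads were classified. When short reads are aligned to a genome, misplacement or faulty clipping can make a deletion read look intact, and one contrary read should then be forgiven. Our counts come from exact, full-length matches, with nothing mapped or clipped, so the ordinary strict linkage rule applies.

2. Identify the SNP allele that accompanies the deletion, requiring at least two reads. This allele marks the affected chromosome copy.

3. Require that allele to appear only on deleted reads, because a cell has just one copy of that haplotype. An intact read here represents an intact molecule in the tube, as expected if the deletion arose during amplification. Set mixed candidates aside.

4. Require the other allele to appear only on intact reads, since one somatic event affects one copy.

5. Drop candidates that are present in bulk or poorly covered there, as they may be inherited.

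6. Pursue the rest, using unamplified DNA from a related clone if available. Retesting the same MDA product cannot exclude an early chimera.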